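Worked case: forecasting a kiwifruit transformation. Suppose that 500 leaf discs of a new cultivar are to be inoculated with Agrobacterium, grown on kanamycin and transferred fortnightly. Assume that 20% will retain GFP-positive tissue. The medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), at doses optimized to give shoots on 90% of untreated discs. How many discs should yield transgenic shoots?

Multiplying the figures gives ninety, but the two percentages describe different populations. Probabilities can be chained only when the second applies to the survivors of the first step. Where that step alters the material, the product may be far out.

The figure needed here is the chance that infected, transformed tissue makes a shoot during selection, and it has not been measured. Ninety is likely to be a large overestimate, and zero is possible. In one grapevine cultivar, IBA supports abundant ordinary regeneration yet fails to give transgenic shoots even at increased doses, whereas indole-3-acetic acid (IAA) gives a few per hundred explants at best. The cause is unknown, and kiwifruit may differ.

A usable forecast requires a pilot on inoculated discs under selection. Cross several BA concentrations with each auxin at 0.1–0.5 mg/L, rising by 0.1, and include grapevine's approximate optimum of 2.5 mg/L BA with 0.4 mg/L IAA. Apply each pairing continuously from preculture through shoot formation. Use 150 discs apiece, which gives a 95% chance of detecting a 2% response, and base the forecast on independent GFP-positive shoots per inoculated disc.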